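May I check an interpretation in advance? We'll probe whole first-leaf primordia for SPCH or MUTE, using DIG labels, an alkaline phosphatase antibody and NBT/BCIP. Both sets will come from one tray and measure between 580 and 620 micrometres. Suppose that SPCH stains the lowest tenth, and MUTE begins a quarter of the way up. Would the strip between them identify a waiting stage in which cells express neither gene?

Mismatched ages are the usual objection to aligning separate specimens, but your narrow size range takes care of that.

I'm more concerned that the proposed stage is defined entirely by failing to see something. When two distributions are each traced only where they are conspicuous, a gap can open between them even though their outskirts meet or cross. More replicates just reproduce the gap.

The doubtful outline here is the upper edge of SPCH. The colour reaction picks up the strong basal zone but can leave single expressing cells further along unstained, probably because it is the less sensitive way of detecting them. This isn't established for every species, but your strip could be dotted with such cells, and they could continue well into the MUTE domain. You would be describing a pause where there is really an overlap, so the result wouldn't establish a waiting stage.

Test the strip with tyramide signal amplification, which matters even with one gene per specimen. Quench endogenous peroxidase, block, and apply mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, washing after each. Develop with Alexa Fluor 488 tyramide. Two days in ClearSee plus 1% Calcofluor White will clear the tissue and outline its cells for confocal imaging. In at least a dozen primordia per gene, mark every epidermal cell with clustered granules that sense controls lack, from base to tip, and see whether any interval remains between the highest SPCH cell and the lowest MUTE cell.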